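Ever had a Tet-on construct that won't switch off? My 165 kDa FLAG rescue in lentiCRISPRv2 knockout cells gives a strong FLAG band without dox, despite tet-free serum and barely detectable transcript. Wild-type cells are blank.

That band is very probably Cas9. Standard lentiCRISPRv2 constitutively expresses FLAG-tagged Cas9, which runs at about 160 kDa, right on top of your rescue. That explains the blank wild-type cells and the strong band with almost no transcript, so your Tet-on system may be working perfectly well.

The quickest check is a FLAG blot of the knockout cells without the rescue, beside the rescue line with and without dox. If the band is already in the knockout parent, you have your answer. A non-targeting lentiCRISPRv2 line works for this too.

To see the rescue itself, you have a few options:

- An antibody to your protein is simplest, since the knockout gives you a clean background.
- Retagging with HA or V5 is best if you need IP or imaging, where Cas9 would also contaminate the FLAG signal.
- Remaking the knockout with Cas9 RNP lets you keep FLAG, but takes longest.

If the band appears only after adding the rescue, and a protein-specific antibody confirms it, you have real leak. Transduce at an MOI of about 0.3 and screen clones for low background.

Before titrating dox (try 10 to 1,000 ng/mL for 24 to 48 hours), make sure your cDNA has silent mutations disrupting the PAM or guide seed. Cas9 and the guide are still present and can cut an unprotected rescue.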